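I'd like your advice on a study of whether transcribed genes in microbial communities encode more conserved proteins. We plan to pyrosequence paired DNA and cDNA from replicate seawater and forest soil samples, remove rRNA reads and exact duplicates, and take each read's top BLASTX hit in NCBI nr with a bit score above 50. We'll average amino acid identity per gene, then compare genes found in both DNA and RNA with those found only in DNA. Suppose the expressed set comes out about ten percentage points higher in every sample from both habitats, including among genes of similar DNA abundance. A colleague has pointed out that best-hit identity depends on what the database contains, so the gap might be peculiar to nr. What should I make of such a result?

Let's imagine that our conclusion turned out wrong despite tidy replicates, and work backwards. Every sample was searched against the same database, so replication couldn't expose a bias there. Best-hit identity reflects both how slowly a protein evolves and how close its nearest sequenced relative is. If the active organisms happened to have sequenced relatives and the inactive ones didn't, we would get a gap without any difference in conservation.

How much would that take? If having a close reference adds roughly 30 points of identity, we need the share of such genes to be about 33 points higher in the expressed set, in every sample. That is conceivable in seawater, where some dominant groups are well sequenced. But the gap persists at similar DNA abundance, which weakens that explanation, and it is the same size in forest soil, with different organisms and much poorer coverage. An accident of coverage would more likely vary between habitats. Meanwhile, we have an ordinary biological explanation: highly expressed proteins, such as ribosomal proteins and chaperones, tend to evolve slowly.

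We might also worry that shorter cDNA reads need higher identity to pass a bit score of 50, inflating the expressed set. Ten points would require a substantial length mismatch, and nothing here indicates one. We can remove that influence using data already in hand, by scoring both gene sets from their DNA reads alone.

I would take the result as good evidence that detectably transcribed genes encode more conserved proteins. Your colleague is right that absolute identities, and to some extent the gap's size, depend on nr, but its direction is unlikely to. Repeating the comparison within individual well-represented taxa would answer the objection more directly than switching to an overlapping database. We should simply remember that DNA-only genes include those transcribed too weakly to detect.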